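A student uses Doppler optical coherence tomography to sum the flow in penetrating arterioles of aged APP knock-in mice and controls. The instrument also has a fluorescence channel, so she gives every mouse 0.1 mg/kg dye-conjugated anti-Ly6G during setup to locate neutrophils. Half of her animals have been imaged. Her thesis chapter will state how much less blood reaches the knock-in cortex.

**1. Why might her comparison mislead, although all mice were treated alike?**

This non-depleting dose can boost flow in amyloid mice, probably by reducing neutrophil sticking in the capillaries downstream. Controls have few obstructions to lose. She may therefore be measuring a partly repaired deficit, whichever instrument she uses.

**2. What should she change for the remaining animals?**

She should acquire flow first and report that as the deficit. She should then inject and follow the same arterioles for her usual session length, assigning some mice of each genotype to vehicle. Testing the genotype-by-treatment interaction checks whether the effect occurs in her hands. That is necessary because it has limited support and the picture across labs is mixed.

**3. Can she still use the earlier recordings?**

Yes. From their fractional deficit d and her measured fractional antibody responses, a in knock-ins and w in controls, she can estimate 1 − (1 − d)(1 + w)/(1 + a). She should carry the uncertainties through and compare the result with her new baseline deficit. Lacking her own calibration, she should call d the deficit after anti-Ly6G and say that the untreated one is probably greater.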